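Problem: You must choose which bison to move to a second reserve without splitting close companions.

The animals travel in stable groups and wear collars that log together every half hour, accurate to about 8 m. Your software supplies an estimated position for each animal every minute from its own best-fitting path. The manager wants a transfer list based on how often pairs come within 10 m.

Verify the pair rankings before choosing animals. Smoothing each bison separately uncovers rare meetings, but can nudge constant companions out of range for whole intervals, making strong bonds look weak. Count each half hour once if any minute is close, then compare every pair's daily rate with its rate from raw fixes. Even with this generous scoring, losses within groups can exceed gains. Where rates fall, inspect fitted separations at the recorded contacts and give the manager both figures. Neither is ground truth, so keep together pairs that rank highly on either.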